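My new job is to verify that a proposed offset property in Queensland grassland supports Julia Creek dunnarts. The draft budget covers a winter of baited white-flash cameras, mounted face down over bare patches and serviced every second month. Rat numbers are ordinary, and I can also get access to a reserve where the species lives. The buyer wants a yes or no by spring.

I could end up with a long mammal list and still reject a good property. Cameras run this way confirm the dunnart only around a tenth as often per night as freshly baited box traps. Even accepting every doubtful picture leaves them about twofold behind.

That gap comes from one park, and other teams' findings are mixed, so I need the reserve first. I'll swap traps and cameras there in short blocks, match bait freshness, and score unclear images both as dunnarts and as something else.

For each device, p is independent dunnart detections divided by working nights. Over n device-nights, my chance of at least one record is P = 1 − (1 − p)^n. I'll repeat that with the count's Poisson limits, remembering that recaptures or a thinner population on the offset can make P too generous.

I'll rewrite the budget around repeated box-trapping sessions in the cool, dry months. If they yield nothing and P is low, I'll tell the buyer that the survey is inconclusive.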